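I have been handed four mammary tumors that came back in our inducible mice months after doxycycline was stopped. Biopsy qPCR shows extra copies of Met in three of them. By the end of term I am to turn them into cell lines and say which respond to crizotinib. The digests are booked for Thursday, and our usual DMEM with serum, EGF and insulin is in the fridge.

What will these cells lose when they leave the mouse? They lose their stroma, which can supply Met's ligand, HGF. Amplified cells may still need it, and nothing in our bottle reliably replaces it. If they barely divide, crizotinib will have little growth to block, and I could wrongly call them resistant.

So on Thursday I will plate most of each digest with 250 ng/mL recombinant HGF and a smaller share without, leaving out doxycycline. I will repeat the qPCR at early passages in case non-amplified cells take over.

All four lines then get three days in vehicle, HGF, 500 nM crizotinib, or both agents. I will calculate doublings as log2(final count/starting count) and compare drug with vehicle at the same HGF level. Growth that appears with HGF and disappears with drug points to ligand-dependent Met signaling. A control that has not grown permits no verdict of resistance.

The evidence for this requirement is thin and labs disagree, so my unsupplemented flasks matter. Any line that proves ligand-independent can do without HGF.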